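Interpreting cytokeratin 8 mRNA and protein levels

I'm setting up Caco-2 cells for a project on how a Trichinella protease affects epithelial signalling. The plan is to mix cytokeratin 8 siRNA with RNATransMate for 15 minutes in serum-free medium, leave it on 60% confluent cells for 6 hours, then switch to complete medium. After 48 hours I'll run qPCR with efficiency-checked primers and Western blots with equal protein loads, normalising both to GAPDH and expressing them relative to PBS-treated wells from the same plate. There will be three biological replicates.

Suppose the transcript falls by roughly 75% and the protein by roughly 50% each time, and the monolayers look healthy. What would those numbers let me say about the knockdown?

Your siRNA first has to enter the cells, and Caco-2 cultures rarely transfect uniformly. Because you harvest the whole well, the remaining quarter of the transcript could reflect partial silencing everywhere or strong silencing alongside some untouched cells. Either way, the average reduction holds.

Delivery also exposes the cells to reagent and duplex RNA, which your PBS wells lack, so I would consider whether those alone could lower cytokeratin 8. To explain your result, they would have to cut an abundant structural transcript fourfold relative to GAPDH, about two days after a six-hour exposure, while leaving the monolayers healthy. Modest shifts are possible, but one that large is unlikely. A rise in GAPDH is similarly unconvincing, since the doubling needed to explain the Western would show in your equally loaded lanes.

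From transcript to protein, the smaller fall makes sense. Keratin already in filaments is long-lived and disappears through turnover and dilution as cells divide. Some can stay in the pellet after mild lysis, so your blot describes the pool you extract, but a solubility shift would not explain the accompanying loss of mRNA.

You could therefore report a reproducible partial knockdown, with cytokeratin 8 mRNA down about 75% and protein down about 50% at 48 hours relative to PBS-treated cells, most plausibly through the intended silencing. When you move on to signalling, include a non-targeting siRNA, since those readouts are more sensitive to transfection, and expect that the remaining protein may sustain part of any keratin-dependent response.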